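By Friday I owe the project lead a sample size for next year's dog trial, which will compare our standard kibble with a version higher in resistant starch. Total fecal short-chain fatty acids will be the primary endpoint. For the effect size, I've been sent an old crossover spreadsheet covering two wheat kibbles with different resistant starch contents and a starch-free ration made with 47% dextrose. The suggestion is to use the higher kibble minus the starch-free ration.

The number of dogs scales roughly with one over the effect squared, so overstating the effect threefold would leave me with about a ninth of what I need. Is that difference really due to resistant starch?

A ration with 47% dextrose could have given the dogs diarrhea, probably osmotic, with very low fatty acids. I would then be powering the trial to detect an illness that neither new food should cause. Converting to dry matter wouldn't undo that.

The evidence varies between labs, so I'll request the stool scores, fecal moisture, intakes and weights and see for myself. If the dextrose period brought diarrhea, I'll exclude it from both the effect and the variance. If the logs are gone, I'll flag diarrhea as likely and do the same.

The two kibbles, if tolerated, give the relevant contrast, and it may be tiny. For a crossover with 80% power at two-sided 5% significance, I'll start from n ≈ 7.85 × (SD of within-dog differences ÷ smallest worthwhile difference)², then adjust upward for small samples. I'll also warn that we may need a wider dose range.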